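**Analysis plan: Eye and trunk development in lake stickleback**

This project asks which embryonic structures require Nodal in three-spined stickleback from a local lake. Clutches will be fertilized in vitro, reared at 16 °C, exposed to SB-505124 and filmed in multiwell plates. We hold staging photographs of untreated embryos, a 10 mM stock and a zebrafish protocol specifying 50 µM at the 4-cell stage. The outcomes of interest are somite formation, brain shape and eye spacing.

We will establish the starting stage before committing to a dose, because zebrafish timing does not suit every fish. Medaka reportedly disintegrate when given this compound before the blastula stage, whereas 7.5 µM applied to blastulae yields intact embryos with somite loss, severe nervous system defects and frequent cyclopia. A concentration series begun wholly during cleavage could therefore overlook a usable treatment.

**Pilot design.** Our reference will be the known working condition for stickleback, 15 µM added about 20 hours after fertilization at 16 °C. We will cross three starts (early cleavage, the reference time and a slightly later point before gastrulation) with 7.5, 15 and 30 µM. Each clutch will be split across conditions, with matched solvent controls.

**Treatment.** Embryos will remain drug-free until their assigned start, when we will record their morphological stage and set aside any that lag. Stock volume will equal well volume multiplied by the ratio of target to stock concentration. A 1 mL well thus receives 0.75, 1.5 or 3 µL. The inhibitor will stay in through five days of imaging.

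**Outcomes.** Survival will be the number of living, intact embryos divided by the number dosed. Defect frequency will be the number of affected survivors divided by all survivors. Disintegration will have its own count and will never qualify as a Nodal phenotype.

**Decision rule.** We will select a start with survival close to that of controls, then the lowest concentration producing consistent defects. Breakup confined to treated wells will prompt a review of timing first. Mild defects in survivors will prompt a dose change at the same stage.

**Main comparison.** Fresh clutches will receive the selected treatment, and their somites, brains and eyes will be compared with those of solvent-treated siblings.

**Limits.** The medaka observation is sparsely documented and unexplained. No such restriction has been established in stickleback, so our early cleavage group will test for it.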